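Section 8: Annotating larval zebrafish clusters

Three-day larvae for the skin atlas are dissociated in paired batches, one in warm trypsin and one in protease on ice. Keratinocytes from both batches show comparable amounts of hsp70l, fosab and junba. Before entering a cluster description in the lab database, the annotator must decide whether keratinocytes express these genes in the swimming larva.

Cells on ice keep transcribing, inducing heat shock genes and a cold-specific set. Matching batches may therefore share an artifact, whose size is poorly established and needs measuring.

1. Include 10 mM 4-thiouridine in each 30-minute dissociation, under foil, to tag fresh transcripts.
2. Expose whole larvae identically and homogenize them, because rapidly renewed transcripts get tagged anyway.
3. Dissociate some without label, because errors mimic tags.
4. Sequence after iodoacetamide treatment, which makes tags read as T-to-C changes. Attribute conversion above both controls to the preparation.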